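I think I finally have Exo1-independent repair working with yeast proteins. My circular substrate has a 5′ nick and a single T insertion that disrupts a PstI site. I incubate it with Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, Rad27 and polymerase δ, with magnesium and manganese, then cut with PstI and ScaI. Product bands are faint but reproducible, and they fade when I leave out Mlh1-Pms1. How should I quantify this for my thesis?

First find out how much product forms without synthesis. PstI efficiently nicks the insertion-free strand of your unrepaired site. An Mlh1-Pms1 incision on the other strand, within about five nucleotides, then usually yields the same bands as repair. Dropping Mlh1-Pms1 removes that artifact too, so your comparison cannot distinguish them. Few molecules are affected, but your bands are faint.

1. Beside the complete reaction, run one without polymerase δ. Leave everything else unchanged, including Msh2-Msh6, nucleotides and both metals.
2. Score each lane as 100 × fragments / (fragments + full-length linear DNA). Present both scores and their difference. The difference is approximate, since polymerase may repair some molecules counted as background.
3. Confirm once that endonuclease-dead Mlh1-Pms1 eliminates the polymerase-free bands.
4. Substitute Msh2-Msh6(F337A) in the complete reaction. It is defective in mispair binding but still suppresses strand displacement, so mispair-dependent repair should vanish.

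Do not subtract a lane lacking Msh2-Msh6. Polymerase δ can displace more freely there, and with abundant Rad27 that lane may even exceed your complete reaction.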